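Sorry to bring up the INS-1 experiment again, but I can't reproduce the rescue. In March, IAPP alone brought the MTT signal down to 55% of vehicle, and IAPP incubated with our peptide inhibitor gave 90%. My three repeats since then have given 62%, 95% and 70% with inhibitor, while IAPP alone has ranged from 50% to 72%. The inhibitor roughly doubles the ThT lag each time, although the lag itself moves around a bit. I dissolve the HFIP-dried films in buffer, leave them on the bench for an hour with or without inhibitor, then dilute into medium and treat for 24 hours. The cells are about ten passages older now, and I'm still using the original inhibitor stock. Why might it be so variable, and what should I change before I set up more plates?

My best bet is that your one-hour incubation catches IAPP at a different stage of aggregation each time. Toxicity comes largely from transient intermediates, so with a wandering lag, a delaying inhibitor can rescue well one day and barely at all the next. March may simply have been the good end of that range.

1. Standardise the starting material and timing. Films dissolved straight into buffer can retain seeds. Dissolve in 6 M guanidine and isolate monomer by size exclusion, or at least use cold dilute acid, spin, and measure the concentration. Start the reaction by diluting into buffer at a fixed 25 °C, and follow ThT in aliquots from the tubes you dose from, since plate kinetics will differ.
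2. Rule out cell drift. INS-1 cells change with passage, which could explain some of the 50 to 72% spread. Thaw a vial near the March passage, and fix the seeding density and serum lot.
3. Check the readout. Amyloid can lower MTT signal by altering formazan export without killing cells, so confirm with ATP or a live/dead stain.

The inhibitor stock is unlikely to be at fault, since it still doubles the lag.

First, compare each existing run's rescue with its own IAPP-only value and, if it came from the same prep, its lag. Then run one experiment from a single prep, sampling with and without inhibitor at time zero and at roughly 0.5, 1, 2 and 4 times the untreated lag. Dose old and freshly recovered cells side by side, with vehicle and inhibitor-only controls.

If rescue varies with sampling time, timing is your problem, whereas a difference between passages points to the cells. If toxicity simply peaks later with inhibitor, it is postponing the damage, and a higher molar ratio is worth trying. Should preincubation remain erratic, add fresh monomer and inhibitor directly to the cells and read at 24 and 48 hours.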